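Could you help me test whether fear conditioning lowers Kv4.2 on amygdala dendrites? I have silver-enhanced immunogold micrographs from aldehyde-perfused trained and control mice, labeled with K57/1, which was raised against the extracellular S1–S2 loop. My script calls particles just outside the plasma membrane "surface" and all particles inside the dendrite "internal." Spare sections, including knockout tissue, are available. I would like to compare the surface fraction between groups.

Change the classification before comparing groups. In fixed rodent amygdala, K57/1 gold lines the cytoplasmic side of the membrane despite its extracellular immunogen. Your script would call most membrane labeling internal, so it could hide a real loss.

1. On coded images, trace cleanly cross-sectioned membranes and record each particle's signed distance from them, searching both sides.
2. Process spare sections in parallel with K57/1 and an antibody against the intracellular Kv4.2 C-terminus, including the knockout. Accept the inner rim of label if both antibodies produce it and the knockout lacks it.
3. Pool the groups and choose one membrane band that covers the observed distance peak. Classify only deeper particles as internal.
4. For each mouse, calculate band particles divided by band plus internal particles, and also band particles per micrometer of membrane. Compare groups with mice as the replicates.

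Call the result "membrane-associated," since vesicles just beneath the surface can contribute. Evidence for this antibody's reversed labeling is limited and qualitative, so take the band's position and width from your own images.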